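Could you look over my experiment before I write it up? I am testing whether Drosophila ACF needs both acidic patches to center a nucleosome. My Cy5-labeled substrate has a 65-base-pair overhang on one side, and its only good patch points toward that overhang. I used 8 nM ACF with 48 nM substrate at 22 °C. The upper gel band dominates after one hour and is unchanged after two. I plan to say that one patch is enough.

Hold that claim, because your upper band is probably an intermediate. ACF should push this substrate onward to the far end, but you have enough dimers for only one nucleosome in twelve, and the band may take overnight to days to descend.

Most importantly, repeat the reaction with samples at 0, 1, 4, 16 and 60 minutes and 4, 17, 48 and 90 hours. Start a 100 nM ACF reaction beside it, adding 15- and 30-second samples, to see the likely outcome early. The evidence on timing is qualitative, so treat this as your pilot.

Carry symmetric wild-type and no-ATP controls throughout. Quantify centered, end and free DNA fractions, remembering that ATP-dependent disassembly can be a real outcome.

Call the reaction finished only when late points several-fold apart agree and resemble the high-ACF lanes. If it stops short, supplement separate aliquots with ATP or enzyme. If it is still moving, state only the direction. Then map by histone-DNA cross-linking, since your gel cannot tell which end the octamer occupies.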